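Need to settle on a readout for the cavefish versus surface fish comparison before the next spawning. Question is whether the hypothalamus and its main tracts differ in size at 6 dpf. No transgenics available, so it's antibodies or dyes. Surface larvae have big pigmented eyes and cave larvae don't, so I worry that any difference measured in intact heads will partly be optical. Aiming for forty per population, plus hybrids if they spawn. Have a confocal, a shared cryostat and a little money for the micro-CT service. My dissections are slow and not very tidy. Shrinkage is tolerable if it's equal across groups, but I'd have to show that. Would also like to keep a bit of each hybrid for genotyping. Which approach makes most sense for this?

I'd use confocal imaging of intact, bleached and cleared heads, stained for total ERK to show anatomy and acetylated tubulin to show tracts. This handles eighty or more larvae without dissection, and total ERK has already been used for brain atlases in 6 dpf Astyanax.

1. Euthanize, photograph for standard length, and take each hybrid's tail for DNA before fixation. Keep the heads in numbered wells.
2. Fix overnight in 4% formaldehyde at 4°C.
3. Bleach all groups equally, including cavefish, in 3% hydrogen peroxide with 0.5% KOH until the surface eyes are pale, usually 15 to 45 minutes. Leave lids open.
4. Retrieve in 150 mM Tris, pH 9, at 70°C for 15 minutes, then permeabilize briefly with trypsin on ice.
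5. Incubate in primaries, then secondaries, at about 1:500 for two to three days each at 4°C, adding a nuclear dye for boundaries. Both usual primaries are mouse, so use isotype-specific secondaries.
6. Clear gradually into 80% glycerol and image at 20x with 2 µm steps, mixing populations within each batch.
7. Segment blind as far as the eyes allow, reporting hypothalamic volume both absolutely and relative to the rest of the brain, and tract diameters at fixed landmarks.

Pilot this on about six spare larvae per population, checking that the epitopes survive bleaching. To test for optical bias, image the same heads dorsally and ventrally, then remove the eyes from a few surface heads and repeat. Stable volumes would be good evidence that the eyes aren't driving the difference. For shrinkage, measure the same brain landmarks live and after clearing, and compare the ratios and their confidence intervals between populations.

If the eyes do interfere, you may be able to isolate brains without dissecting. Zebrafish larvae fixed overnight at 4°C in 2% trichloroacetic acid instead of formaldehyde, washed, and rocked in 1 mg/ml collagenase for 10 to 20 minutes fall apart when rinsed and gently swirled, freeing brains that stain well for tubulin. This may not transfer to Astyanax, so first check hypothalamic integrity, shrinkage and ERK staining in both populations. Digest hybrids individually to keep their identities.

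If deep boundaries remain unclear, switch to serial cryosections and estimate volume from area and spacing, accepting poorer tract continuity. Contrast-stained micro-CT is a useful pigment-independent volume check on a few fish, but it adds its own shrinkage and is unlikely to resolve small tracts.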